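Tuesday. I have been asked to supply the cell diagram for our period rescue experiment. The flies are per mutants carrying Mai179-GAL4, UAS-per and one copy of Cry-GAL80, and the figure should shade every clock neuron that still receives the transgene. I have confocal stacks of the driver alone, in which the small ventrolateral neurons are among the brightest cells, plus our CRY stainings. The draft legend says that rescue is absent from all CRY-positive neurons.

I can't draw this by overlaying the stainings. GAL80 has to bind GAL4, and containing CRY doesn't guarantee that a cell makes enough. With DvPdf-GAL4, a single Cry-GAL80 copy spares the PDF-positive small ventrolateral neurons while shutting off the fifth one and the CRY-positive dorsolateral neuron. That is qualitative evidence from another driver, so I can't borrow its list either.

My working guess is loss in moderately driven CRY-positive cells, retention in CRY-negative ones, and possible escape in the brightest.

What settles it is imaging the actual rescue genotype beside siblings without GAL80. In this mutant background, PER staining near its expected peak reports the transgene directly. I'll use PDF and CRY for identity, and add membrane GFP in a parallel cross to score projections, since counts could hide one lost cell.

If PDF neurons remain positive, I'll try Pdf-GAL80 or a second Cry-GAL80 copy and stain again. I'll shade only what I see, and meanwhile flag the legend, because any surviving rescue might come from PDF cells.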